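In adult rd1 mice, a model of retinal degeneration, the spontaneous retinal oscillation recorded at the cornea is slower and spectrally narrower under urethane than under ketamine/xylazine. Urethane, a usual choice for long recordings, gives a peak near 7-8 Hz and about 1 Hz wide. Ketamine/xylazine gives roughly 10-15 Hz and 5 Hz wide. A rejection filter calibrated under urethane would therefore be too low and narrow for ketamine/xylazine recordings.

The anaesthetic causes this difference, and the broad peak persists under paralysis and ventilation. Which spectrum is closer to the awake rhythm isn't established. Urethane may slow and sharpen it, or ketamine/xylazine may speed and broaden it.

To obtain the faster, broad rd1 peak, give intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg). This lasts about an hour, and depth fluctuates with the 10% ketamine top-ups. Spontaneous breathing suffices with this protocol. Omit benzodiazepines, because diazepam shrinks and narrows the peak.

Breathing artefacts can mask rhythms near 5 Hz, as in rd10 and P23H mice. A workable recipe is intraperitoneal urethane (1.6 g/kg), pancuronium (0.4 mg/kg) and ventilation on 100% oxygen. Establish surgical anaesthesia and ventilation before paralysis, then monitor heart rate and gas exchange, supplementing anaesthetic at any sign of arousal. Gradually slow ventilation from 120 to 60 breaths per minute, moving the artefact to 1 Hz.

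Record in darkness, average the spectra of five-second epochs, and fit log power as a background plus Gaussian peaks. Match ages, since the rd1 centre under ketamine/xylazine rises from around 10 Hz in young mice to around 14 Hz at six months.

Don't assume that urethane slows every rhythm: under it, rd10 and P23H rhythms are no slower than in isolated retina. For other ages, strains, species or brain recordings, check before transferring values between anaesthetics:

1. Record a few matched animals and a healthy control under each anaesthetic, logging heartbeat and breathing.
2. Treat a peak that tracks heartbeat or breathing as artefact. One shared with controls isn't specific to degeneration.
3. If the anaesthetics agree, use the more stable one. If they differ, keep their data separate and calibrate under the one you will use.

Urethane is right when a filter will be calibrated and used under the same urethane protocol. The issue does not arise in unsedated people or retina isolated without anaesthetic.

For a filter, first try a tunable one centred on your animals' median peak and wide enough to cover their spread, then check that it removes the oscillation. If it is meant for awake use, get an awake recording before fixing its settings.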